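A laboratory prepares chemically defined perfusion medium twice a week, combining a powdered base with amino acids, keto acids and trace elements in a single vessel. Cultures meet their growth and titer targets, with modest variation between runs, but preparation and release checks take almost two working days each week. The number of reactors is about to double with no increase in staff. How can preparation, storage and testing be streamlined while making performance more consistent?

I would make one larger batch every two weeks from qualified concentrates, keeping the formulation unchanged. Preparation and testing time depend much more on batch count than volume.

1. Eliminate individual weighing. Buy preweighed base and make grouped stocks, particularly a 1,000-fold acidified trace element stock, since tiny additions are a likely source of variation.
2. Keep reactive components apart. Freeze keto acid stocks in single-use portions, and add these and a separate iron stock when each bag enters service.
3. Standardize mixing. Dispense by weight, and fix the addition order, temperature, mixing time and pH endpoint.
4. Sterile filter into bags and store at 2 to 8 °C in the dark.
5. Release each batch on appearance, pH, osmolality, glucose, filter integrity and your usual microbial check. Reserve detailed composition and growth assays for new ingredient lots and periodic trending, if your quality system permits.

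Before switching, compare fresh medium with medium held for two and four weeks, checking precipitation, labile nutrients, growth, titer and product quality. Include the time bags spend beside the reactor. If you use millimolar keto isoleucine or keto leucine, which can speed riboflavin breakdown, measure that vitamin with and without them when setting hold times. Reserving large raw material lots should further reduce variation.

If stability or cold space is limiting, prepare weekly, since a fortnight's supply will be eight times your present batch. If budget allows, a custom powder blend saves more labor, and purchased liquid medium saves the most.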